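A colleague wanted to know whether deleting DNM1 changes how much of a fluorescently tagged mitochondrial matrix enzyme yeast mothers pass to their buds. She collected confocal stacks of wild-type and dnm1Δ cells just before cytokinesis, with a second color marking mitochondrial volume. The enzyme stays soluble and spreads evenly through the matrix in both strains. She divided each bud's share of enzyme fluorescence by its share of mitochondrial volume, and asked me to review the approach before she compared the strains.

Inherited mitochondrial volume predicts inherited cargo when that cargo is evenly distributed through the organelle. Her calculation depends on this condition, so I considered it first.

The condition fails for matrix aggregates. Without Dnm1, continued fusion produces nets in which aggregates cluster. Mothers can then retain aggregates as well as wild type does, or better, hiding the defect expected from lost fission. Dividing by volume cannot repair that. Such an experiment needs the tubular dnm1Δ fzo1Δ strain, with dnm1Δ mgm1Δ added to probe residual clustering through the matrix.

Her enzyme, however, is soluble and evenly spread in both strains. Her mutant will still form nets, but they hold enzyme in proportion to their volume, and there are no enzyme aggregates for them to collect. The single deletion answers her question, and her normalization is appropriate. She should finish as planned.

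1. Use identical acquisition settings for both strains, subtract background, and confirm that neither channel is saturated.
2. Outline each mother and bud at the same stage of division, and segment their mitochondria in three dimensions using the volume marker.
3. Divide enzyme fluorescence in the bud by the total for mother plus bud. Calculate the corresponding fraction for mitochondrial volume.
4. Divide the enzyme fraction by the volume fraction. A value near one means that the enzyme is inherited in proportion to the organelle.
5. Average within each independent culture, then compare strains using those averages and report the difference with a confidence interval.

She should show both fractions alongside their ratio, since a bud could receive less enzyme simply by receiving less mitochondrial material. Her conclusion will describe how DNM1 deletion affects inheritance of this enzyme, and she needs no additional strains to reach it.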